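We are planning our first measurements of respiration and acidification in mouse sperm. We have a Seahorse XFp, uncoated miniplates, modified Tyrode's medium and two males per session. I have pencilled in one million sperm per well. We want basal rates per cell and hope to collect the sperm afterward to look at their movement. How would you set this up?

Leave the sperm unattached, but load about eight million per 200 µl well. The instrument reads only a temporary 2 µl chamber, so your planned load would put just 10,000 swimmers in it, whereas eight million supplies 80,000. Despite the crowding, mixing restores oxygen between readings.

1. Add 80 µl at 100 × 10⁶ sperm/ml to six wells, keeping two as blanks.
2. Spin at 1,300 × g for one minute in each plate orientation.
3. Remove the supernatant and resuspend in 200 µl of modified Tyrode's (pH 7.4, 37°C, with NaCl replacing HEPES and bicarbonate). Fill the blanks with medium.
4. Equilibrate for 12 minutes, then repeatedly mix for two minutes, wait for one and measure for three. Average cycles three to six.
5. Mix and count 10 µl from each well. Divide each rate by (sperm per µl × 2 µl). Using the whole well's count would understate it about 100-fold.

If oxygen does not rebound fully, mix longer or load fewer cells. Watch for settling, which inflates per-cell rates. Motility after the run is not established, so compare recovered sperm with a time-matched aliquot.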